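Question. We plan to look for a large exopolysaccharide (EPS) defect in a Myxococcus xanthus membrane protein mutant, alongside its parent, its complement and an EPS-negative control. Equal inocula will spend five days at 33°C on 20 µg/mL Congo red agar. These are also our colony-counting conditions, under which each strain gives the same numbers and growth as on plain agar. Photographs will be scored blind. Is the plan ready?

Model answer. A second, unnoticed mutation is the obvious worry, but the complemented strain will test for that. The design also keeps living cells in contact with their indicator, which can mislead if the indicator harms one group. Routine Congo red doses can inhibit envelope mutants, giving thin, pale spots despite normal EPS, and complementation rescues that sensitivity too. This is why such spots ordinarily need plating efficiencies with and without dye, plus calcofluor white and trypan blue staining.

That error, however, requires the dye to reduce survival or growth. Under these exact conditions, every strain matches its performance on plain agar, so the dye is not depriving any spot of stainable material.

Run the plan as written. Score colour against the parent and negative control, and read a clearly pale mutant, rescued by complementation, as qualitative evidence of reduced EPS.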